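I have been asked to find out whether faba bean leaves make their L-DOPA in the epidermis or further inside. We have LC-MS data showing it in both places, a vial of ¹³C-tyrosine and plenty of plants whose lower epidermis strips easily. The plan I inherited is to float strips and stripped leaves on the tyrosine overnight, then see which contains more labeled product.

Would an empty strip tell me anything? Isolated lupin epidermis loses nearly all its alkaloids within hours despite being a major producer. Bean may differ, but I would need to compare unlabeled L-DOPA before and after floating to know.

I will instead feed whole detached leaves through their petioles, peeling and freezing only at harvest. Since product can then move between layers, I need several harvests to see which leads in labeled amount and percent labeling. I will also measure labeled tyrosine to check for unequal delivery, and confirm the location by early mass spectrometry imaging.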